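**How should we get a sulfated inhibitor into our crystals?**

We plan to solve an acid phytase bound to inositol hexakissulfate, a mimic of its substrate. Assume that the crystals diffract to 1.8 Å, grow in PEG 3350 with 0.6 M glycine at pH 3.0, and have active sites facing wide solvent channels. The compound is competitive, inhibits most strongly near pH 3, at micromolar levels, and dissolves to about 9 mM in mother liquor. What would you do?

**Best answer**

Most people would worry that such a bulky ligand can't reach the site, but your open channels take care of that.

I looked harder at your putting a substitute molecule into conditions chosen for another job. When those lie far from the ones it prefers, a good candidate looks useless. A protein vaccine can barely work in mice by the muscle route that suits mRNA, possibly because it loses its shape, yet succeed in the abdominal cavity. Likewise, your mimic can lose about a hundredfold in potency between pH 3.0 and 5.5, leaving crystals grown near neutrality empty.

That requires a gap between the crystals' pH and the inhibitor's best, and you have none. Add about 9 mM inhibitor to mother liquor, soak for 10–25 minutes to begin with, cryoprotect with ligand present as usual, and collect your data.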